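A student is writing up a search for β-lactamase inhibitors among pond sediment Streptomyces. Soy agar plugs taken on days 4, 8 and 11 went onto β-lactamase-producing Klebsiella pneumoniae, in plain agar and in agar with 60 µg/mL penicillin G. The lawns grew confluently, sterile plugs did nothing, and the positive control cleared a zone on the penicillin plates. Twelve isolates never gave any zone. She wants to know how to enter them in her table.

A lawn survives wherever its remaining β-lactamase removes penicillin fast enough. The less penicillin there is, the less enzyme should be needed, so partial inhibition can go unseen at the customary 6 µg/mL. It follows that blanks at that dose require a retest at 60. Her plates already contained 60 µg/mL and supported even growth, so that reason for retesting is absent. She can read them as they stand and enter "not detected on soy agar, days 4, 8 and 11, at 0 and 60 µg/mL penicillin G."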